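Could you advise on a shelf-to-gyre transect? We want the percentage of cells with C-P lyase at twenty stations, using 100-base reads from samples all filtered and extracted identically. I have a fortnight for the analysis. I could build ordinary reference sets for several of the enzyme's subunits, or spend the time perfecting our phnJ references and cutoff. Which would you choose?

Differences in sample handling would be most people's concern, but your uniform protocol takes care of those. Consider instead that your second option lets one identifier decide, and wild populations often contain strangers that answer to it. Mice can arrive carrying Staphylococcus aureus of the same standard genetic type as an experimental strain, so the residents get scored as successful colonists.

Your residents are probably other proteins that resemble PhnJ over a read's length. They would swell the count proportionally most where the pathway is scarce, making your gradient look too shallow.

Take the first option. Polished references and cutoffs can still leave phnJ about tenfold above its obligate partner phnI, and heading the other way. Search phnI, phnJ and phnM separately, correct for length and copies, and scale to single-copy genes, whose scatter gives a rough tolerance. Quote pathway percentages only after checking that all three agree in level, taxonomy and direction along the transect.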